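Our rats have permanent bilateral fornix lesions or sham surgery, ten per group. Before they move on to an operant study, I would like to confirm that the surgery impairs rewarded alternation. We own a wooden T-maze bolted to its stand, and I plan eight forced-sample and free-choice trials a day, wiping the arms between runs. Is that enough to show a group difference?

The deciding detail is that your lesions are permanent. With partial silencing, such as chemogenetic inhibition, rats may retain enough function to alternate using the look and feel of the arms, and the maze should then be rotated between sample and choice to make those cues unreliable. Fornix lesions usually impair alternation even on a stationary maze, so yours will do. Go ahead as planned. Balance left and right samples, keep the delay and handling equal across groups, and compare percent correct between lesioned and sham rats, using one score per animal.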